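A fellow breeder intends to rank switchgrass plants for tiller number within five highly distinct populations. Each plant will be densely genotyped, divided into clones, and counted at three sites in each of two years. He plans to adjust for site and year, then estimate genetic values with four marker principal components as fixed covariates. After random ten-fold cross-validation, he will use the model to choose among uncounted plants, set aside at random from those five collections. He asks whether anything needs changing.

The principal components deserve a moment's thought. When genomic BLUP ranks switchgrass within a strongly differentiated population that contributes no training records, fixed components occasionally cause a large loss of accuracy, which random folds fail to reveal. Labs have reached differing results on this, so such a project calls for its own comparison with complete populations withheld.

Here the candidates are a random portion of the very collections being counted. No new population is involved, and a randomly masked plant is a fair stand-in for a candidate. Including or omitting the components will make little difference. His environmental adjustment is also appropriate, because all five populations grow at every site in both years, allowing those effects to be removed without erasing genetic differences.

He should start by fitting site, year, their interaction and blocks together with plant identity, to obtain one adjusted tiller value per genotype. Next, he should filter the markers and calculate the relationship matrix and the four components across counted and uncounted plants. The prediction model then contains an intercept, the components, a random genomic value and a residual.

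For validation, he should divide the counted genotypes randomly into ten folds. All clones and years of a genotype belong together, since the candidates will have no records of their own. He should predict each fold from the remaining nine and repeat the division several times. Accuracy is the correlation between predictions and adjusted tiller values, calculated within each population and reported with an interval.

Finally, he should refit on all counted genotypes, add each candidate's fitted component contribution to its predicted genomic value, and choose the leaders within each population. I approve the plan, and he should run it as proposed.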